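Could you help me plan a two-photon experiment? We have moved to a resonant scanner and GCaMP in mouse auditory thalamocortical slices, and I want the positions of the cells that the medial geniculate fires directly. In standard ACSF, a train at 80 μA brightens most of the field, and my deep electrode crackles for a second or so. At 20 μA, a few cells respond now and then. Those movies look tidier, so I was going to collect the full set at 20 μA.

Keep the stimulus strong and quiet the cortex with high-divalent ACSF. The crackling is an UP state, a recurrent burst whose spikes your scanner cannot separate from direct ones. Such bursts often need less current than short-latency spiking does, so 20 μA probably misses most of your targets.

1. Center the scan on the largest early field response in layer 4. Leave an electrode in layer 5, filtered at 0.5–3 kHz, to catch sustained firing.
2. In standard ACSF, increase the current until four pulses at 40 Hz trigger UP states on successive trials. Take a reference movie.
3. Perfuse ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate.
4. Verify that the same current now gives no UP states and leaves the early field potential intact. If bursts survive, reduce it and retest both baths. Expect to land around 50–100 μA, but set each slice separately.
5. Average nine or more burst-free trials in the new bath. Accept cells with ΔF/F above three baseline standard deviations. The usual window of roughly 130 ms suits OGB-1, so check it against your indicator's rise time.
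6. Return to standard ACSF and make sure the reference response comes back.
7. Use cell-attached recordings to learn how often your GCaMP reveals a single spike.
8. Patch several mapped cells, since removing bursts does not establish a monosynaptic connection. Look for latency under 10 ms and jitter under 1 ms. End with CNQX plus APV, and exclude cells that still fire as antidromic.

Your map should be much sparser than the reference, particularly in layers 2/3. It may omit some true targets because divalents raise spike threshold. The claim that bursts start first rests on little data, so step through a range of currents yourself. If dependable, pulse-locked spikes appear well before bursts do, standard ACSF may be enough.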